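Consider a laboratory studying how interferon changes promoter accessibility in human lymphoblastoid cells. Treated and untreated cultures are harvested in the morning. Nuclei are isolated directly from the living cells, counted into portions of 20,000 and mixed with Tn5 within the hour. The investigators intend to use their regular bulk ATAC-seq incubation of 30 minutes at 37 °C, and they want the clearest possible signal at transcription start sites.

The conventional 37 °C reaction has a drawback when it is applied to formaldehyde-fixed nuclei. In that material, 55 °C gives about half as much again in transcription start site enrichment, in exchange for additional mitochondrial reads and a little enhancer coverage. Sample preparation should therefore be checked before the temperature is set.

Here the nuclei pass straight from living cells into the reaction, so they contain no formaldehyde crosslinks. Heating such native chromatin to 55 °C would be expected to reduce enrichment by roughly a quarter. The investigators' plan is correct.

They should tagment both groups at 37 °C for 30 minutes, purify the DNA and amplify it as normal. No reversal step is required. Routine quality control consists of dividing the summit of aggregate start-site coverage by the coverage 2 kb away, recording the mitochondrial fraction, and measuring the fraction of nuclear reads in a common set of peaks. If these are satisfactory, the comparison of promoters between treated and untreated cultures can proceed.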